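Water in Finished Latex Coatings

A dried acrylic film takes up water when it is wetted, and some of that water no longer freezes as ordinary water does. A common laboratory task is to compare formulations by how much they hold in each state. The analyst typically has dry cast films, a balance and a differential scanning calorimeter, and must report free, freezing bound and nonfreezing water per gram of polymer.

A same-day measurement can wrongly suggest that a coating holds no freezing bound water, while understating total bound water by roughly 15 to 50 percent. The likely reason is slow penetration. Water sealed beside a dry film has only hours to enter it, even if the pan is cycled repeatedly. Reliable work therefore begins a week before the scan.

First, weigh dry specimens that share a thickness and annealing history. Leave them immersed in excess deionized water for seven days, ordinarily at room temperature. Follow uptake by weighing companion pieces each day. Some films settle within several days, but those carrying polyethylene glycol grafts may keep swelling well beyond a week. Where there is no plateau, compare films at one stated soak time.

Next, close each wet specimen in a hermetic pan, taking total water as loaded mass less dry mass. Program 5 °C/min between −60 and 60 °C. Homogenize by heating, cooling and heating, and measure the cooling scan that follows. Melting curves are unsuitable because free and freezing bound water share one peak.

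Integrate the free-water exotherm near −20 °C and all parts of the bound-water signal between about −40 and −50 °C. Convert each heat to mass by dividing by a stated crystallization enthalpy. Supercooled water yields about 290 J/g at −20 °C, so the customary 334 J/g overstates total bound water. Total water less free water gives total bound water, and removing the freezing bound portion leaves nonfreezing water. Divide each by dry mass.

Finally, confirm that bound water broadly tracks weight gain, and treat an absent cold peak as a reason to soak longer. Experience with this procedure is limited to a few related acrylics with glass transitions near 30 °C. Shorter soaks and prolonged hot holds are unproven, and should be checked against a full week's immersion before use.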